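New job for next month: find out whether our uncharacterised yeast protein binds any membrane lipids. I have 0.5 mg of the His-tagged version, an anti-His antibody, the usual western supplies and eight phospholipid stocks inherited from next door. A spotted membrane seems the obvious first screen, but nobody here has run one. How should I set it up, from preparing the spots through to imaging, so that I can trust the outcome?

I'd spot a dilution series on nitrocellulose or PVDF and confirm any hits with liposomes. First check the inherited stocks by TLC, since old lipids degrade and concentrate through evaporation. Make sure they include PC as a neutral control, and consider buying PI3P, PI4P and PI(4,5)P2 if missing.

Using glass vials, dilute each lipid in chloroform:methanol:water at 1:2:0.8. Spot 1 µl containing 500, 250, 100 and 25 pmol onto a pencilled grid, 1 cm apart, with a solvent blank. Test the solvent on an offcut first. Dry for an hour in the dark, adding a 50 ng dot of your protein to check detection.

Block and bind together, since blocking first can weaken or erase signals, possibly by covering the head groups. Put the dried membrane straight into fresh 3% fatty-acid-free BSA in PBS or TBS with 0.1% Tween 20, already containing freshly spun protein at 1 µg/ml. Incubate overnight at 4°C, which uses only 5 to 10 µg. The benefit is uncertain, especially with nitrocellulose or TBS, so include a duplicate pre-blocked for an hour, with the same protein incubation and exposure. Follow with anti-His and HRP secondary in blocking buffer for an hour each, washing four times for five minutes in PBST or TBST after every incubation. Keep the membrane wet, and image with ECL from ten seconds to five minutes.

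Run parallel membranes with no protein, an unrelated His-tagged protein and a known lipid binder. Trust spots that titrate, repeat and beat the negative controls. If yours is blank, try more concentrated lipid or 5 µg/ml protein, then liposome flotation, since some proteins need a bilayer. Commercial strips are easier if several stocks need replacing.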